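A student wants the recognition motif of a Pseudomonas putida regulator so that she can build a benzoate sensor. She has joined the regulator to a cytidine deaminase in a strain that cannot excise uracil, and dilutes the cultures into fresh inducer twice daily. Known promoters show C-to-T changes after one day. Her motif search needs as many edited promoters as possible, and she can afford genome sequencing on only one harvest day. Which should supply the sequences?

Editing alone gives df/dt = k(1 − f), so the edited fraction is f = 1 − exp(−kt). However, sequencing counts descendants. Carriers with growth deficit s complete g(1 − s) doublings while competitors complete g, multiplying their odds by 2^(−sg). As costly edits accumulate genome-wide, this loss can overtake new editing. That probably explains why signal can peak and then fall, depriving a late motif search of promoters.

She should therefore Sanger-sequence several known targets at 12, 24, 48 and 72 hours, freeze pellets, and use the peak. Without that pilot, she should choose 24 hours.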